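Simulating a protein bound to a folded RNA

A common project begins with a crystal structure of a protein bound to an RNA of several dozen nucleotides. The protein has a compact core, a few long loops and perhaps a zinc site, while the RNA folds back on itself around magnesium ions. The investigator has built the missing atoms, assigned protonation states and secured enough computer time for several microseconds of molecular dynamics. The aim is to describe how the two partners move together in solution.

The usual approach is to choose the most sophisticated affordable water model and welcome extra motion as better sampling. Its flaw is that a structure also moves more when it is falling apart. Polarizable O3P (OPC3-pol) water is attractive because fixed charges tend to overstabilize electrostatic contacts. Paired with ff19SB/OL3, however, it can disorganize the protein within hundreds of nanoseconds. Even fixed-charge OPC can disrupt an interface or an intricate RNA fold over microseconds.

1. List the long loops, loose termini, metal sites and RNA tertiary contacts, where trouble tends to start.
2. Build two fixed-charge systems with matching ion parameters: ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. This comparison is your main safeguard.
3. Restrain or bond structural metals unless their release is your subject.
4. Solvate with at least 10 Å of padding and 0.15 M salt. Minimize, then equilibrate with restraints on all solute atoms, then heavy atoms, then the backbone, and finally nothing.
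5. Run about four 500 ns replicas of each system before extending. Follow interface and tertiary contacts to the last frame, since they can fail after a quiet start.
6. Calculate protein and RNA RMSD separately, because normal RNA can accompany a failing protein. A high, broad distribution is a warning, while a narrow, shifted one may be relaxation.
7. Inspect residue fluctuations, metal distances and principal component loadings, and view the mobile regions for unraveling.
8. Count interface hydrogen bonds with strict (under 3.0 Å, over 135°) and loose (under 3.5 Å, over 120°) criteria. Compare like with like, as the definition alone can double a count.

The evidence on O3P is limited and lacks validation in solution, and that for interface loss in OPC is thinner still. Judge any alternative against your own two matched systems, remembering that stability does not establish accuracy.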